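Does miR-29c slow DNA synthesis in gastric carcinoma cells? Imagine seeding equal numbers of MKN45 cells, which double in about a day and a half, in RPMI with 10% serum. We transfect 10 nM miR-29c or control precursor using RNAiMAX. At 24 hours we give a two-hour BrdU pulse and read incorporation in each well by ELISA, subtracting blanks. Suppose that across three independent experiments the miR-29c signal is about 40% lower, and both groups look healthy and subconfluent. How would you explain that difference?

A BrdU ELISA reports the total label incorporated in a well, which depends on how many cells are present and how much DNA each makes, on average, during the pulse. Before attributing the difference to DNA synthesis, we should ask whether the miR-29c wells might simply contain fewer cells.

We seeded equal numbers, and only 24 hours have passed since transfection. With a doubling time of about 36 hours, control cells can have increased roughly 1.6-fold at most. Even an immediate, complete halt to division would leave the treated wells only about 37% behind, and cells halted that completely would hardly be incorporating BrdU at the normal rate. More realistically, the precursor needs hours to enter cells, load into the silencing complex and lower its target proteins, and cells already in S or G2 will mostly go on to divide. If growth slowed by 40% for the last half of the day, we would have roughly 10% fewer cells. That would still leave incorporation per cell about a third lower.

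Enough cell death to explain the gap would be hard to reconcile with healthy-looking cultures. Both groups are subconfluent, so crowding is not limiting them, and both received the same reagent and concentration of precursor, so they share the general stress of transfection. Seeing the difference in three independent experiments also makes uneven seeding an unlikely cause.

The assay does not tell us whether fewer cells are in S phase or whether those in S phase replicate more slowly, but either is a reduction in DNA synthesis. We conclude that miR-29c suppresses DNA synthesis in MKN45 cells, and that most of the 40% drop reflects less BrdU incorporation per cell.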